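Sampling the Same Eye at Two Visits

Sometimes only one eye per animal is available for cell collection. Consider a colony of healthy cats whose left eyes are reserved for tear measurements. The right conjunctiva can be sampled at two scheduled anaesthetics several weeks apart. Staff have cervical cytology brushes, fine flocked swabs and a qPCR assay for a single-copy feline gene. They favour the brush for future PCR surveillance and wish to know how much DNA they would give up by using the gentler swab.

They are likely to gain DNA. On the healthy conjunctiva of a cat, a small flocked swab can be expected to recover roughly fivefold more than a cervical brush, bringing the host gene up two to three cycles earlier. This holds in motionless animals, so it cannot be put down to better tolerance. Abrasiveness predicts yield poorly because detaching cells is only one requirement. The head must also meet the mucosa, keep what it gathers and surrender it during extraction.

The swab is thus the sensible first choice. The evidence is narrow, however, and smaller brushes or other extraction kits may change the margin. With one eye available, a crossover provides the local test.

1. Estimate the number of cats for 80% power as 8 × (SD/difference)² + 2, using the SD of within-cat differences across visits. An assumed SD of 2.5 cycles and a target difference of 1.5 call for 25 cats, with more enrolled to replace losses.
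2. Randomly assign half to the swab first and half to the brush first, and reverse the devices at the second visit. Allow the mucosa to recover fully between collections.
3. At both visits, exclude infected cats and those with ocular inflammation, which adds host DNA of its own.
4. Store and extract every specimen by the procedure intended for surveillance. Assay each cat's two extracts in duplicate on one plate with a standard curve. For both devices, a tenfold dilution should add about 3.3 cycles, and a clearly smaller shift suggests inhibition.
5. Subtract mean swab Ct from mean brush Ct within each cat. Inspect the differences for normality and use a paired t-test. If the order groups are unequal or disagree, fit a model that also includes visit.
6. Raise (1 + E) to the mean difference, with E as fractional amplification efficiency, to obtain the swab's yield relative to the brush.

The ratio describes host DNA from healthy eyes. It establishes neither smear quality nor the rate at which infections will be detected.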